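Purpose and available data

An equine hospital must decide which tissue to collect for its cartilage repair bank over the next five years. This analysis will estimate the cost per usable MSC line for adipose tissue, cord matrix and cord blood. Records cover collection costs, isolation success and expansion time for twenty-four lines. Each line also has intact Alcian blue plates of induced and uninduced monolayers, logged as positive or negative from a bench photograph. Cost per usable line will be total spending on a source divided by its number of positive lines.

Every line will first be reclassified according to whether its blue lies outside the cells. A bench photograph cannot distinguish matrix from stained cell bodies, and cultures with only the latter may look fully positive yet yield little cartilage. Counting them could make the worst source appear cheapest. If half of a source's positives are of this kind, its real cost per usable line doubles.

With labels masked, we will match brightfield to phase contrast views at 10× and 20×. A field counts when stain reaches between and past the cells. Colour confined to cells does not count, nor do thick clusters lacking matrix at their margins. A line enters the denominator only if induced replicates consistently show more matrix-bearing fields than controls. Tissue of origin and expansion speed will not affect this call.

Costs will then be calculated by source. Since stain location has only qualitative support, entangled with tissue differences, the recommendation will await 28-day scaffold cultures of accepted lines and one rejected line, assessed by safranin O and type II collagen.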